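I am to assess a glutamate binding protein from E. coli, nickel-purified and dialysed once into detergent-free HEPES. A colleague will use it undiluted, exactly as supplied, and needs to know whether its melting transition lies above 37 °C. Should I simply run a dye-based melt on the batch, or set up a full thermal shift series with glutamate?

Detergent fluorescence would be the usual concern, but this buffer has none. What catches my eye is a protein made among its own ligand. Material that brings its own supply gives a raised baseline and understates the effect of additions. Binding proteins can thus look unresponsive to millimolar ligand, probably through carryover, yet shift about 10 °C after exhaustive dialysis. A flat ligand screen would need stripping and repeating.

But that error requires me to treat the baseline as empty protein. I am describing the batch as it will be used, and any retained glutamate belongs in that description. I'll run the simple melt in triplicate, in the supplied buffer, and report where unfolding begins and its midpoint.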